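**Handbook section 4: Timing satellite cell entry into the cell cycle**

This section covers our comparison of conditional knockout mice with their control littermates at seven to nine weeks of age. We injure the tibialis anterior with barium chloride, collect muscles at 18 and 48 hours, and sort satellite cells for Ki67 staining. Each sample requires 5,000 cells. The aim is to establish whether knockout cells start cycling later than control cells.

1. **Inject 10 µL of 1.2% barium chloride in both genotypes.** This choice matters most. The 50 µL used for regeneration work kills many more satellite cells and itself postpones division. Normal healing later does not validate it for early measurements.
2. **Use a microsyringe and 30-gauge needle for accuracy.** Under anaesthesia with analgesia, inject lengthwise while withdrawing over about ten seconds, then pause to limit leakage.
3. **Pilot both times beside uninjured mice.** Divide injured by uninjured counts per muscle, because even this dose removes about half the cells.
4. **Divide cells needed by a cautious yield.** Recovery varies widely, so initially assume 1,800 per muscle and pool three per sample.
5. **Examine Pax7-stained sections at several levels.** These confirm loss and reveal spared regions, which contribute resting cells. Adjust placement before raising the volume.
6. **Give counts beside Ki67 percentages.** Percentages describe only survivors, and Ki67 marks cycling rather than finished division.

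This volume rests on limited evidence from young mice, so check survival and coverage in each new line.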